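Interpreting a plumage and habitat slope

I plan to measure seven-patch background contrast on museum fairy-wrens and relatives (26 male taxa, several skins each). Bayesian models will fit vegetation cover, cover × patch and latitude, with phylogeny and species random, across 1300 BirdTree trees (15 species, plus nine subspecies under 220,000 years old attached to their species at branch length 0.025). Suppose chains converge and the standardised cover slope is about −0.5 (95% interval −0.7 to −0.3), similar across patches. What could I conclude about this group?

The slope is negative, its interval is well clear of zero, and it already allows for latitude, shared ancestry and uncertainty among trees. Its similarity across patches suggests a body-wide pattern.

The assigned subspecies branch length could matter if plausible alternatives substantially changed the expected covariance among taxa. However, BirdTree branches are in millions of years, so 0.025 represents 25,000 years, against a true age below 220,000. On a tree roughly ten million or more years deep, subspecies share about 98% or more of their history either way. They are treated as very close relatives under both values, and the species random effect also accounts for their resemblance. That choice is very unlikely to create or erase a slope this clear.

You could conclude that, in this group, males living in denser vegetation contrast less with their backgrounds, and those in open habitats contrast more. Contrast falls by about half a standard deviation per standard deviation of cover, a comparative association that holds broadly across the seven patches.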